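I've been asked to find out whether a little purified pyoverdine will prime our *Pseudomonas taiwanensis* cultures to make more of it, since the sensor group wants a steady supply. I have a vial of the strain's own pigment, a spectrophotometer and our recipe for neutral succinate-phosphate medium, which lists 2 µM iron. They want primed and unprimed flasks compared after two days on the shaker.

Most people would reach for ferric chloride, but that can leave my unprimed cells iron-limited and already producing. Priming would deliver iron and look inhibitory. Fresh 2 µM ferrous sulfate can keep synthesis off for two aerated days without a chelator, so I'll use that, adding it after the pyoverdine so binding precedes precipitation. Net synthesis in µM is supernatant A₄₀₀/0.019 (1 cm path) minus the dose. This is untested in our strain, so I'll check that unprimed ferrous cultures grow without pigment. I'll run ferric flasks too, since they may yield more overall.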